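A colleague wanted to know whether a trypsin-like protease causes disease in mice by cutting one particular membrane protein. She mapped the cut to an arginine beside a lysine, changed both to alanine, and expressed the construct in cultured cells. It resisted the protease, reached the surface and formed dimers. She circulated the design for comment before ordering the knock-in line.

I would revise the order. Change only the mapped P1 arginine, immediately before the cut, to glutamine, which drops the charge but keeps similar bulk. Retain the lysine unless substantial cleavage persists in tissue. Removing both may add little protection while producing a nearly null mouse, whose illness would conceal any rescue. Normal expression, surface delivery and dimers cannot exclude this. Compare otherwise normal homozygotes with wild-type, substrate-knockout and protease-knockout mice for survival, histology and tissue function, and reject an allele resembling the substrate knockout. This advice rests on one protein, so that comparison matters.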